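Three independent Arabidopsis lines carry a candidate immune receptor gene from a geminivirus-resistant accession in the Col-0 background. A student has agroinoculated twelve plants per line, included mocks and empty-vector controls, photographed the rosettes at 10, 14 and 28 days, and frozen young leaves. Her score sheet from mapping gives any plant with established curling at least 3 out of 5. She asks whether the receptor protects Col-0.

Let C be curling and Y be yellowing. Her sheet behaves roughly like max(C, Y), so once C reaches 3, no improvement in Y can bring a plant below 3. Yet a receptor separated from the donor's other genes can lower viral DNA tenfold or more and leave rosettes green but curled. Curling may simply need less virus, though that is unproven.

Since Y cannot be recovered from the maximum, she must record C and Y individually. She should grade coded photographs from 1 (absent) to 5 (severe throughout) against matching mocks at every date. The gene's effect is the difference from empty-vector plants, so she tests each symptom against those by Mann–Whitney, with correction for multiple comparisons.

Appearance cannot distinguish resistance from tolerance, so she also needs qPCR, where fold reduction = control load / line load. This shows which symptom actually follows the virus.

Reproducibly lower load and one reduced symptom in independent lines establish resistance, even if curling persists. A bacteria-free inoculation should then exclude mere interference with Agrobacterium.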